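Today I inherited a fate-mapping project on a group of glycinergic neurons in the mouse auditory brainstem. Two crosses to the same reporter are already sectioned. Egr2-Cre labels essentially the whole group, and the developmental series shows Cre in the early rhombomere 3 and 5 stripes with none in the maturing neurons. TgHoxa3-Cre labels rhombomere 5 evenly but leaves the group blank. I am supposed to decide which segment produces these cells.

Most people would start by subtracting one map from the other: Egr2-Cre narrows the source to rhombomere 3 or 5 (r3 or r5), and the TgHoxa3-Cre negative removes r5. Is there any reason I should not do that?

A blank with TgHoxa3-Cre is misleading when cells could have come from caudal r6, because the transgene does not reach it. That possibility would call for MafB-Cre, which spans the whole segment. Here, though, the early Egr2-Cre labeling has already limited the candidates to r3 and r5. Caudal r6 is not among them, and our TgHoxa3-Cre recombines r5 well. The subtraction is valid, and I have no reason to order another mouse.

I will identify the group with the same glycinergic marker and anatomical limits in both sets of slides. For every animal, I will divide double-labeled neurons by all marker-positive neurons. Provided the counts confirm nearly complete labeling with Egr2-Cre and almost none with TgHoxa3-Cre, I will assign the group to r3 and put the two crosses side by side in the figure.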